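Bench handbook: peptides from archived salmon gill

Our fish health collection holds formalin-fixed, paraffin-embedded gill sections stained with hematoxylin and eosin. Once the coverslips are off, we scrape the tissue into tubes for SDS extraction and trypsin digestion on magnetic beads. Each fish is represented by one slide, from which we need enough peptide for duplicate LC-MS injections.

Most people would reduce and alkylate straight in the lysate. With this stain, that can forfeit up to four fifths of the peptides, probably because of eosin.

1. Extract without DTT or iodoacetamide, since washing afterwards may not undo the loss.
2. Bind proteins to beads with 2.5 volumes of acetonitrile. Wash twice with 70% ethanol and once with acetonitrile to remove dye.
3. Only then resuspend, reduce, alkylate and digest, which should give nearly normal yield.

Evidence is limited to human brain, so first compare yields from spare stained and unstained gill.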